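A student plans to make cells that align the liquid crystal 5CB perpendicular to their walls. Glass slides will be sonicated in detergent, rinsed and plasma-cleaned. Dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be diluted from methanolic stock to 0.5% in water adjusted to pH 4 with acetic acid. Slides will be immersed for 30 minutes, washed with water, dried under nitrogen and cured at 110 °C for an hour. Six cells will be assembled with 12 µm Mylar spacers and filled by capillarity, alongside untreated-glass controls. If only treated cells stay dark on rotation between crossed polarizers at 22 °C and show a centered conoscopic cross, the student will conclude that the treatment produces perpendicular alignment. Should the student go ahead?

Darkness between crossed polarizers shows only that light passing straight through meets no net birefringence. An empty cell or isotropic 5CB would also stay dark on rotation. However, 5CB is nematic at 22 °C, well below its clearing point near 35 °C, and neither air nor an isotropic liquid would give a true uniaxial interference figure. Uniform planar alignment would brighten on rotation, while an appreciable uniform tilt would move the cross off center. The two observations together therefore separate perpendicular alignment from its likely mimics.

A 12 µm layer with a birefringence of roughly 0.18 should give enough retardation at oblique angles for a clear cross with a high-aperture objective, even if few rings appear. Lenses can produce a faint cross of their own, but the quadrants from this layer should be much brighter. Although 22 °C is close to the melting point, 5CB readily stays nematic on cooling, and crystals would be conspicuously birefringent.

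On the chemistry, premature condensation of the silane is a small risk, because dilute solution at pH 4 favors hydrolysis while keeping condensation slow. The charged molecule disperses in water and adsorbs well to plasma-cleaned glass. Washing removes the excess, and curing fixes the layer. Residual detergent could itself promote perpendicular alignment, but rinsing and plasma cleaning should remove it. Any alignment caused by the glass, spacers or filling would also appear in the untreated controls, and flow marks would tend to spoil the dark state rather than imitate it.

The student should go ahead as planned. If only the treated cells stay dark and show a centered cross, I would be quite confident that the treatment produces perpendicular alignment, with little risk of a false positive.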